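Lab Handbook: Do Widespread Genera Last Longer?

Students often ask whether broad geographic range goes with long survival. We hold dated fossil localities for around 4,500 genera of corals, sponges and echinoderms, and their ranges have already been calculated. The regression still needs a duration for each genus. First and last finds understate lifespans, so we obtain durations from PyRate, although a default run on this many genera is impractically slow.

1. Prepare ten datasets with ages redrawn by collection, to carry dating uncertainty into the regression. Include records beyond the study window to reduce edge effects.
2. Pick the preservation model using -PPmodeltest, and let -pP 1.5 0 estimate its prior's rate. Preservation governs how far lifespans extend past the fossils.
3. Switch to Gibbs sampling, but keep -mG, the Gamma model of lineage differences, turned off. This choice matters most. With both active, chains can look stable at very different preservation rates, making durations unreliable.
4. Allow at least 10 million iterations, drop the first tenth, and require effective sample sizes above 200. Then compare preservation across replicates in every bin, since single-run diagnostics miss false convergence. Postpone the regression if they conflict.
5. Check a subset against Metropolis-Hastings, which should give nearly the same times.
6. Obtain mean times with -ginput, subtract extinction age from origination age, and fit the regression for each replicate.
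7. Disclose that preservation differences among genera were ignored. Widespread genera may be found more often, so test the relationship on smaller subsets using Metropolis-Hastings with -mG.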